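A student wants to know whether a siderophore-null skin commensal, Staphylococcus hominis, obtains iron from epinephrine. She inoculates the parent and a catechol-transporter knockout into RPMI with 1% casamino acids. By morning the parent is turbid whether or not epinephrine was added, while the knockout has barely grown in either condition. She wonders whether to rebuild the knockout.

Question 1. Why might a sound knockout behave this way?

Casamino acids can supply catechol-like iron carriers that only the parent imports, so her control may already contain a ligand.

Question 2. How can she check her lot?

She should grow washed cells without epinephrine, with and without casamino acids, each with and without 20 µM FeCl₃. A supplement-dependent gap closed by iron and by complementation supports this explanation.

Question 3. Where should she retest epinephrine?

She should use hydrolysate-free medium in which both strains struggle unaided, iron rescues both, and a known catechol rescues only the parent.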